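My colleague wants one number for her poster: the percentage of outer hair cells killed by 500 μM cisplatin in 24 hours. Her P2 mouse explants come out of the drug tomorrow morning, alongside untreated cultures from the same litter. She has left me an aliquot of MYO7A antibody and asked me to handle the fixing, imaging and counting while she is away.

I should count with phalloidin and a nuclear stain, letting cells qualify even without MYO7A. My criterion will be an intact nucleus under a cuticular plate or bundle, tallied along equal basal lengths in treated and untreated cultures.

Her treatment can leave hair cells in place with almost no MYO7A signal, likely from suppressed protein synthesis. Trusting the antibody could have me reporting near-total killing when hardly any died. I'll also hold some explants back for a day without cisplatin. If the cells have only faded, their labeling should return almost completely.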